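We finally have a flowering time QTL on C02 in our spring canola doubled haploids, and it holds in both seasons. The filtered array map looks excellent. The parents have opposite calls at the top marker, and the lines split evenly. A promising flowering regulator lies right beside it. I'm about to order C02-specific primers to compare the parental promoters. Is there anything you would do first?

Yes, find out whether there are two C02 promoters to compare. A marker can behave like yours inside a segment missing from one parent, apparently by detecting the A copy. Your primers would then give an ambiguous empty lane. Sort the raw array calls by coordinate, looking for a run of no-calls shared by one parent and half the progeny, since filtering would have erased it. Order primers matching both homoeologues around distinguishing bases, and sequence each parent's product. Seeing only A bases points to loss. Double peaks in both parents, with normally called neighbours, justify your promoter comparison.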